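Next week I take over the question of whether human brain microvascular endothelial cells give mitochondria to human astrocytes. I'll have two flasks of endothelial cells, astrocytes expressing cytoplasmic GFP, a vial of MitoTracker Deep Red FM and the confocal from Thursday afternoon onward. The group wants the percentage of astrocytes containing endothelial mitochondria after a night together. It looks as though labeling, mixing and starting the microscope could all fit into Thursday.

They would fit, but I couldn't trust the percentage. What I see is dye, and I want to count mitochondria that have changed cells. Endothelial cells that have only just been stained and rinsed pass this dye passively to astrocytes. I could end up counting an astrocyte whose own mitochondria had picked it up, and optical sectioning wouldn't save me, since those really are inside the cell.

What I need most is time between staining and mixing. After roughly 24 hours of washout, passive staining is practically gone and I can still see the donor mitochondria. That means starting on Wednesday.

1. Around noon on Wednesday, I'll put 100 nM dye in complete growth medium on the attached endothelial cells for 20 minutes.
2. I'll wash them very thoroughly with PBS, then give them five changes of growth medium.
3. I'll leave them in fresh medium without dye until noon on Thursday. If Wednesday's staining slips, the mixing slips with it, as nobody has pinned down how much shorter the rest can safely be.
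4. On Thursday, I'll give them a PBS wash, lift them with trypsin and centrifuge them, then resuspend and pellet them twice more to wash them.
5. I'll count them and seed equal numbers of endothelial cells and GFP astrocytes in glass-bottomed dishes.
6. Once they attach, I'll start an overnight time-lapse on neighboring pairs to look for mitochondria making the crossing.
7. On Friday morning, I'll take stacks and score an astrocyte as positive only when labeled mitochondria lie within its GFP volume.

The group will get positive astrocytes as a percentage of all those scored, along with any movies of transit. My first task is to book the hood for Wednesday noon.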